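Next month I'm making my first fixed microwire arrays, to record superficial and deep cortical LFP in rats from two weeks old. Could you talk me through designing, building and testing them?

Choose depths for each age. In hindlimb somatosensory cortex under urethane, slow waves reverse around 0.4 mm below the pia in adults, but around 0.75 to 0.9 mm at two weeks, when middle-layer currents are immature. A tip at 1 mm may be nearly flat, so aim for about 0.2 and 1.5 to 1.6 mm, without scaling down for the smaller brain. Other ages, areas and waking states may differ, so map several animals with a linear probe before fixing the lengths.

I'd build a small array of 50 µm polyimide-insulated tungsten wires, two per depth, spaced about 250 µm apart. Stainless steel is easier to solder but bends more. If you need current source density, use a silicon probe.

Cut the tips square with sharp carbide scissors, align them on a jig under a microscope, and epoxy them together, leaving 2 to 3 mm free. Strip the back ends and crimp or pin them to a miniature connector, since tungsten solders poorly. Add silver reference and ground leads to sit over the cerebellum, then seal the joints. Aim for under a gram, including cement.

Check for shorts and measure impedance in saline, expecting tens to a few hundred kilohms at 1 kHz. Bubble testing reveals insulation nicks and confirms the channel map. Then record a small sine wave in the bath, and photograph the tip offsets. Build several spares.

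Open the dura, insert slowly, and anchor with cyanoacrylate and dental cement, as young skull holds screws poorly. Growth shifts fixed tips, so use separate age groups if layer identity matters, and watch that the dam accepts implanted pups. In your first animal, check for opposite slow wave polarity at the two depths, and confirm placement with marking lesions before building the rest.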